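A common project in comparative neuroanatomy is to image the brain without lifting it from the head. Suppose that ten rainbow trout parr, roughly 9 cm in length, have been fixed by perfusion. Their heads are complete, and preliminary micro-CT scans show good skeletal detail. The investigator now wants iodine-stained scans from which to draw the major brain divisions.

Whole eyes compromise such scans, because iodine-rich lenses cause beam hardening that can artificially dim nearby brain. Before staining, therefore, cut a small slit at the boundary of each cornea, release the lens from its ligament and muscle, and remove it without pulling. Preserve both eye cups and the closed skull.

About four days in 50 mL of stirred aqueous 1% iodine and 2% potassium iodide (w/v), with daily replacement, is a reasonable starting schedule. The extent of the dimming remains unmeasured, so review interim scans for streaking as well as penetration.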